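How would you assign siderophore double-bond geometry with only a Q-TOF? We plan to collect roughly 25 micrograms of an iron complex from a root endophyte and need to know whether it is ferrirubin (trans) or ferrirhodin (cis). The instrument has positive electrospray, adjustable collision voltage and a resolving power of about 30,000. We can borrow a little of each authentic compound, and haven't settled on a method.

Best answer: With candidates of identical mass, think first about which form of the molecule to put into the collision cell. A bound partner can change how an ion comes apart, so a pair may be nearly indistinguishable as complexes yet easy to distinguish alone. Your compounds are such a pair. Infuse them as collected and you should expect similar spectra, which might send you needlessly to chemical degradation.

Take the iron out first. Use excess 8-hydroxyquinoline for 30 minutes at 60 °C, extract five times with chloroform, and desalt the aqueous layer on C18, practising on a portion. Select the protonated ligand at m/z 958.47.

In an ion trap, trans gives a strong loss of internal hydroxyornithine (130.074 Da) with all three acyl groups retained, supported by fragments at 759.39 and 629.31. Cis mainly drops one, two and three acyl groups of 112.052 Da. Nobody knows why, and a Q-TOF excites ions differently, so I only suspect that the contrast will carry over.

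To find out, strip both standards and step through collision voltages. If their patterns separate, run your unknown at the same settings. Your instrument won't resolve the diagnostic 828.399 from the minor cis fragment at 828.410, so base the call on that peak's intensity and its companions.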